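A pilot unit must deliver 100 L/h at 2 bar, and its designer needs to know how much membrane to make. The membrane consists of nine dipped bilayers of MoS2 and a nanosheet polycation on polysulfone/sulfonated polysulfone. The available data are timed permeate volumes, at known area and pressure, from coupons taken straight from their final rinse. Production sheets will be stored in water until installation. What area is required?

Flow equals permeability × area × pressure, so the area in square meters is 100/(2P), with P in L/m²/h/bar. P must describe a coating that stays attached. Never-dried coatings can peel in water, exposing support that passes water without the intended separation. Therefore, dry fresh coupons and production sheets at 60 °C for 10 minutes before immersion, stopping short of dehydrating the support, and remeasure P. Expect about a fifth less permeability, and hence a quarter more area. Adhesion evidence is only visual, so confirm that polyethylene glycol rejection survives storage.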